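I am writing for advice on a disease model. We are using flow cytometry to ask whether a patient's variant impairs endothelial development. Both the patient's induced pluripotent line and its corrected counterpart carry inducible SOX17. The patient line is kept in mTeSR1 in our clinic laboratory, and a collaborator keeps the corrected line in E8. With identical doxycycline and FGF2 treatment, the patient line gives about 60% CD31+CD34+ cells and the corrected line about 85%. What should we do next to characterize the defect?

First establish that there is a defect. Your lines differ in maintenance medium as well as genotype, and growth in mTeSR1 instead of albumin-free E8 could produce a gap this large by itself. Repeating the same comparison would repeat that confounding.

Bring both lines into one laboratory and grow each in both media for about three passages. Induce all four cultures together in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline for five days. Replate them at lower density on day 2, and give 25–50 ng/mL FGF2 from then onward. Measure CD31/CD34 co-staining and VE-cadherin on matched days between 5 and 8, including controls without doxycycline or FGF2, and repeat with independent cultures.

If the patient line catches up in E8, the original gap is poor evidence of a defect, and you should maintain both lines there. If it lags in both media, the variant deserves further study. The E8 benefit is established only in one embryonic line, so this design also checks whether it holds in yours.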